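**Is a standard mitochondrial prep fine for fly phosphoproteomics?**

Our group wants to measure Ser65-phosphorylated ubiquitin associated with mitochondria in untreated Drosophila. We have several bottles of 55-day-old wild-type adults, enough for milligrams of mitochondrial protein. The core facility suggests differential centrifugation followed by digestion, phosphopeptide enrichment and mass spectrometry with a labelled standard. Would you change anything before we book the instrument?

**Best answer:** I would follow the facility's advice. The time to abandon organelle isolation for total detergent extracts is when flies lack parkin, because their accumulated phospho-ubiquitin sits on enlarged, broken mitochondria that the usual spins appear to miss. You have aged wild types, for which mitochondrial fractions are a proven input for mass spectrometry, and concentrating the material helps with such a scarce modification.

Keep the isolation chilled and include phosphatase and protease inhibitors. Then digest equal amounts from independent batches, add your standard, enrich the phosphopeptides and quantify as proposed.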